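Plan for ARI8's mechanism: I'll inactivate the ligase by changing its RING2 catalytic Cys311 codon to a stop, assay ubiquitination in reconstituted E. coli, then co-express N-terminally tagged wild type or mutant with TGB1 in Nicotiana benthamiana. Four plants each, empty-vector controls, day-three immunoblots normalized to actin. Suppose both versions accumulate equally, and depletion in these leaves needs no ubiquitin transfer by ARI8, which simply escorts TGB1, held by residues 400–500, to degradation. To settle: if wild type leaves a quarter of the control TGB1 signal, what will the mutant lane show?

The mutant lane will show TGB1 at about the empty-vector level, roughly four times the signal left by wild type.

A stop at codon 311 ends translation after residue 310. The product loses the catalytic cysteine and everything after it, including residues 400–500, which hold TGB1. It therefore cannot bind TGB1 or escort it to degradation, however well it accumulates. The N-terminal tag will still be detected, but on a shorter protein of roughly 34 kDa plus the tag.

The truncation should also be inactive in the E. coli ubiquitination assay. Loss of ligase activity would then coincide with loss of TGB1 depletion, inviting the conclusion that ARI8 must transfer ubiquitin to remove TGB1. Under the stated mechanism that conclusion would be wrong, because depletion fails through loss of binding. Four plants, empty-vector controls and actin normalization cannot separate two functions removed by the same mutation.

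The construct should instead be a full-length Cys311Ala substitution. Alanine is preferable to serine, which can still accept ubiquitin as an oxyester. I will confirm that the protein is full length and accumulates normally, that it is inactive in the E. coli assay, and that it still binds TGB1 by co-immunoprecipitation. If ARI8 acts only as an escort, Cys311Ala should leave about a quarter of the control TGB1 signal, just like wild type. If its ubiquitin transfer were required, TGB1 would return towards the control level.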